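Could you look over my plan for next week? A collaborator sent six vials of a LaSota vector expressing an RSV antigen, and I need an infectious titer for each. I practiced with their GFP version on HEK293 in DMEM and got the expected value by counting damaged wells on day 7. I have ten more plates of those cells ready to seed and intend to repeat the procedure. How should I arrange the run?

Your practice run used the reporter, so it cannot tell you whether the vaccine will be visible. On HEK293, an antigen-carrying construct may merely round up isolated cells, leaving you with a falsely low titer. DF-1 may show no change whatever.

Use adherent Vero instead, at 15,000 cells per well in 100 µL of serum-free VP-SFM plus glutamine. After a night's attachment, swap in 100 µL of each tenfold dilution, eight wells apiece, with 1 µg/mL TPCK-trypsin in these and the mocks. Keep them at 37°C. On days 4 and 7, mark wells with aggregates or a torn monolayer that the mocks lack, taking the RSV construct as your visual reference.

With this layout, log10(TCID50/mL) = x + S + 0.5, where 10^−x is the last fully positive dilution and S totals the positive fractions from there on, including that dilution.

This advice rests on very few constructs, so start by titrating one vial in triplicate in both systems. Keep whichever gives clear, early damage, the higher titer and healthy mocks.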